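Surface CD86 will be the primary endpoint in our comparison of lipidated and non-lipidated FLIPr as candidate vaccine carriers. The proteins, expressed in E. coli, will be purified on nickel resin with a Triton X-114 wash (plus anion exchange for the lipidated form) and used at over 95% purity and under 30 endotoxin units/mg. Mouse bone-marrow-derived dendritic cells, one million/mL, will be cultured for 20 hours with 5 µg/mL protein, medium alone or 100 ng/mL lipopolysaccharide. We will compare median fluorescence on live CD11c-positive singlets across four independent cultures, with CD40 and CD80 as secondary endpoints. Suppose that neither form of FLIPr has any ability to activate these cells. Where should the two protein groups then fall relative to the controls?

Each protein group will be read against the medium control from the same culture, with lipopolysaccharide confirming that the cells can mature. Medium alone will give some CD86 staining, since these cultures contain spontaneously matured cells.

If the proteins are inert, the obvious remaining stimulus is endotoxin carried over from E. coli, which could differ between the two preparations. At under 30 units/mg, a dose of 5 µg/mL delivers less than 0.15 units/mL. Taking roughly 10 units per nanogram, that is at most about 15 pg/mL of lipopolysaccharide, several thousandfold below the positive control. A clear shift in median CD86 across a mouse bone-marrow-derived culture generally takes something like hundreds of picograms to nanograms per millilitre. Even at the specification limit, the carryover sits at or below the foot of that response curve, and any difference between the preparations would be smaller still. It would take considerably more contamination than we allow to make the lipidated form look like a convincing activator.

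We will therefore express each median relative to its matched medium control and compare groups across the four cultures, treating CD40 and CD80 the same way. If neither form activates the cells, both protein groups should fall at about the medium-only level, indistinguishable from each other within culture-to-culture variation and well below lipopolysaccharide, on all three markers.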